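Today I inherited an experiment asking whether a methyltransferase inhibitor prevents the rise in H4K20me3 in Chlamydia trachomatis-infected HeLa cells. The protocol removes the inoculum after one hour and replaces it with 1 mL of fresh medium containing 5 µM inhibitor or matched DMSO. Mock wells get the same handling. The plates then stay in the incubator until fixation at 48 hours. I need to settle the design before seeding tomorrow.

I should run the protocol as written and compare inhibitor with DMSO. Fresh medium would worry me if it arrived partway through infection, because feeding at 24 hours blunts the hypermethylation seen a day later. In that case I would add drug to the medium already present and reserve some untouched wells. Here the only exchange is the routine removal of inoculum at one hour. Even an untreated infection would get that, and the cells then spend 47 hours undisturbed, so no refeeding interrupts the phenotype.

I will prepare both solutions from one bottle of medium, match their DMSO content, and run infected and mock triplicates at equal density and volume. After staining, I will exclude inclusions from the nuclear masks and record each nucleus's intensity, plus the percentage above double the corresponding mock average. Once I have confirmed that infected DMSO wells show the rise, I can assess the inhibitor. I will measure inclusion fluorescence as well, since such long exposure could reduce the mark by restricting bacterial growth.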